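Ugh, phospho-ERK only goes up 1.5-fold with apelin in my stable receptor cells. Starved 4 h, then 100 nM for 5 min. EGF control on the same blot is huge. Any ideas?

My first bet is high basal phospho-ERK squeezing your fold change. If the vehicle lane has an obvious band, starve overnight and add apelin as a small, warm 10× spike, since changing medium activates ERK itself.

If basal is clean, suspect the peptide, which sticks to plastic and degrades. Try fresh pyroglutamyl apelin-13 in 0.1% BSA and low-binding tubes. Run old against fresh at 0, 2, 5, 10 and 20 minutes with matched vehicles, which also catches a missed peak.

If it stays weak, check surface receptor by flow, since an uncloned pool can contain resistant non-expressers that dilute the response. Sort if many are negative, or thaw an earlier passage if expression has dropped. EGF often dwarfs Gi responses, though, so a reproducible 1.5-fold that disappears with pertussis toxin (100 ng/ml overnight) is real. Inhibition of forskolin-stimulated cAMP may then give you a better window.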